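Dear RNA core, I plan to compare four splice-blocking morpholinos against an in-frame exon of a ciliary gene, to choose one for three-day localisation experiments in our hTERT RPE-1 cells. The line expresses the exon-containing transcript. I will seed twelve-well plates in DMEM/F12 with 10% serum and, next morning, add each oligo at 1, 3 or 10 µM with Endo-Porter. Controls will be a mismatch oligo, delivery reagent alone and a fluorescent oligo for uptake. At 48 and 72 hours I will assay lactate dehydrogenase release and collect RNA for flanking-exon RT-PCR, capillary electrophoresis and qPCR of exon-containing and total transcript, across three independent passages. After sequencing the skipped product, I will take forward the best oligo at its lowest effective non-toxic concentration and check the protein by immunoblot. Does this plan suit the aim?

Choosing among these oligos requires a fair ranking of exon skipping at tolerable doses over the intended period. Delivery is the first possible obstacle, because morpholinos are uncharged and enter cells poorly. Endo-Porter suits that chemistry and works in 10% serum. Fluorescence trapped in endosomes could exaggerate useful uptake, but selection rests on altered splicing, which itself demonstrates nuclear access.

The measurement could also favour one product. The shorter, skipped amplicon may amplify more efficiently, inflating the apparent skipping percentage. All four oligos should generate the same pair of products, however, so this is unlikely to reverse their order, and qPCR of exon-containing and total transcript provides a separate check. Skipping an in-frame exon should not ordinarily trigger nonsense-mediated decay, while the total transcript assay would reveal unexpected loss. Capillary sizing and sequencing address cryptic splice sites. Carried-over morpholino could conceivably hinder reverse transcription of the unskipped message, but junction-directed oligos lose much of their binding site after splicing, and the immunoblot provides evidence independent of that step.

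Growth conditions deserve consideration because RPE-1 cells ciliate most readily after serum withdrawal or at confluence. That would matter if the screen were scoring cilia, or if the transcript appeared only in quiescent cells. Here the readout is splicing, and the exon-containing transcript is known to be present. Division may dilute the oligos, but sampling at 48 and 72 hours tests whether their effect lasts long enough. Existing protein could outlive its message, which the planned immunoblot addresses. Finally, lactate dehydrogenase in serum raises the assay background, but the mismatch and reagent-only wells contain the same medium, so added toxicity can still be recognised.

None of these risks seems likely to produce the wrong choice, given the checks already included. I am reasonably confident that the plan suits the aim. Go ahead as planned, taking forward the best oligo at its lowest effective non-toxic concentration once sequencing confirms the intended junction.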